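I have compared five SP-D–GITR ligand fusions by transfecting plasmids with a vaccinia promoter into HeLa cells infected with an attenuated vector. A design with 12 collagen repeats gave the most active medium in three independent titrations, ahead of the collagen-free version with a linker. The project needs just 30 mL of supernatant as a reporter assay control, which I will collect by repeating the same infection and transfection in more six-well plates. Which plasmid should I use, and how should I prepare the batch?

Use the plasmid with 12 collagen repeats. Your batch will be made by the procedure you used to rank the designs, so the ranking applies directly.

Such rankings can mislead when the cassette is subsequently moved into a poxvirus genome. Collagen-containing SP-D fusions may then express poorly and lose to a collagen-free linker design, which is why anyone making recombinants should build both and compare their output. Your gene stays on a transfected plasmid throughout, and you have no need to carry a second design.

1. Prepare enough sequence-verified plasmid for the whole batch, so that every well receives DNA of the same quality.
2. Seed sufficient wells for 30 mL, with some extra to cover handling losses and testing. Keep the cell density and medium volume you used before.
3. Infect with the same titred stock at the same multiplicity, then transfect with your established DNA amount, reagent ratio and timing. Give a few wells empty plasmid to provide matched negative medium.
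4. Harvest at your usual time and spin out the cells. Apply your laboratory's validated procedure for removing or inactivating the vector, keeping a small untreated sample under appropriate containment to check for loss of activity.
5. Pool the medium and titrate it beside a saved screening sample. Record the dilution factor that produces a fixed signal below the reporter's plateau.
6. If activity is unexpectedly low, compare the two samples on a reducing immunoblot. A weaker band should send you to check transfection efficiency, cell health and processing losses.
7. Freeze single-use aliquots, then thaw one and titrate it to set the working dilution.

Accept the batch if it gives a reproducible response well above the negative medium at a dilution that leaves enough for your planned assays.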